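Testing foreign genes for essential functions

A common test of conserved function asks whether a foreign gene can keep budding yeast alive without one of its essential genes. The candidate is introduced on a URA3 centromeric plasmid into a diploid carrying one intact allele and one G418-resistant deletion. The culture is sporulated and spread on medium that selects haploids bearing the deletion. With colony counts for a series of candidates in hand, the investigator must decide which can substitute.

Haploid-selection plating is only a first pass, and a negative verdict requires tetrad dissection. Plates can leave approximately a third of complementing genes undetected, and even native genes sometimes appear to fail. The cause is uncertain, although background colonies can mask partial rescue. Thus a native gene that plates well offers no assurance that weaker rescue would be seen. Expect to dissect at least half the candidates.

1. Compare each candidate with empty vector and the native gene by plating. Accept an obvious surplus of colonies after verifying that they require the plasmid.
2. Dissect all remaining candidates and both controls, regardless of how the controls plated. Place spores from the same diploids on nonselective medium and incubate for about a week.
3. Score colonies of every size. Empty vector should allow no more than two per tetrad. Rescue produces some tetrads with three or four, depending on which spores inherit the plasmid.
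4. Replica-plate onto G418, uracil-free, and 5-FOA media. Rescued spores grow on only the first two.
5. Count plasmid-bearing wild-type spores to estimate how many deletion spores had a chance of rescue. Dissect twenty tetrads initially, continuing until this count is about fifteen.

A gene complements when rescued spores recur, and complementation is partial when their colonies are consistently smaller than those supported by the native gene. It does not complement when sufficient dissection reveals none while the native gene rescues. Such failure may still arise from expression, localization, or codon differences. The result is unresolved if the native gene fails in tetrads or deletion spores survive with empty vector.

Tabulate plating and dissection separately. A project seeking only a few usable replacements may skip the negatives, provided it reports them as untested by dissection.

The miss rate is based on narrow evidence, results are mixed across laboratories, and false positives have received little scrutiny. Check both errors in your own system by counting overturned negatives and dissecting several positives.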